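Pyruvate in the buffer decides whether retinal pigment cells answer red light with a rise in nitric oxide signal. Leave out the fuel and the rise disappears. Substitute succinate and the signal falls. The route by which each fuel enters respiration may explain this.

A stretched mouse muscle detectably increases protein synthesis in complete medium, but not in buffer with glucose and amino acids, for reasons still unidentified. Both preparations can do more than a stripped-down solution reveals.

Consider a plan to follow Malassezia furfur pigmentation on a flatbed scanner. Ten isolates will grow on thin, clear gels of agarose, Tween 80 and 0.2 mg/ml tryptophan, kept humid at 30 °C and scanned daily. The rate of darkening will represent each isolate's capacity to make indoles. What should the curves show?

A clear gel, like a clear buffer, is convenient for measurement but may omit what cells need to perform. Some curves may therefore stay flat, and good producers be ranked last.

This is a suspicion for agarose, but ordinary Tween 80 agar does understate some strains at up to 0.5 mg/ml tryptophan. Pigmentation reflects carbon and inorganic sulfur supply as well as nitrogen, so general enrichment with peptone is no cure.

Scan the isolates on peptone-free mDixon, keeping its coloured malt extract and bile and subtracting uninoculated plates. Curves that rise only there would expose the clear gel's limitation. Retest persistently pale isolates on glucose, salts and lipid agar containing 0.5 g/l MgSO4.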